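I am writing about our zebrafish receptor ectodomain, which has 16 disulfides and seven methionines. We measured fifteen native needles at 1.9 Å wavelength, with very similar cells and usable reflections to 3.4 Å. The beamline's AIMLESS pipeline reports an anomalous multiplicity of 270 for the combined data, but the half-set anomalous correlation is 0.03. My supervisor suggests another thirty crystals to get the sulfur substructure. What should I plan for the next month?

Spend the first day remerging all fifteen needles in phenix.scale_and_merge, before growing anything. Sulfur changes your amplitudes by roughly 1%, and systematic errors surviving ordinary scaling can mask that even at your multiplicity. Local scaling with anomalous weighting can make the same images solvable.

Supply consistently indexed, unmerged files and keep Friedel mates apart. If sweep lengths differ greatly, set minimum_datafile_fraction to 0.05, or lower if your smallest-to-largest observation ratio requires it. Include needles that show no anomalous correlation individually, and prefer a subset only if it clearly beats the whole.

Then run SHELXC on the new intensities, cut where d″/σ drops to 1.3–1.4, and allow SHELXD up to 10,000 trials. A detached group with high CCall and CCweak should be checked by density modification.

This advice rests on limited experience, so set the old and new anomalous statistics side by side. If both are poor, then collect long, gentle sweeps from your best crystals, aiming for an overall I/σ well beyond 100.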